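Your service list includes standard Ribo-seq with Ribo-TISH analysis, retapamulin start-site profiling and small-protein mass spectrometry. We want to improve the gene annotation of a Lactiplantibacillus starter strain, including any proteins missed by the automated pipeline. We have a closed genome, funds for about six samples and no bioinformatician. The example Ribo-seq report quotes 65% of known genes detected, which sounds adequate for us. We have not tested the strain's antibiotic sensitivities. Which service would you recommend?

I would choose retapamulin start-site profiling paired with standard Ribo-seq, provided your strain responds to the drug. Retapamulin holds ribosomes at start codons, which helps correct misplaced starts and reveal small or overlapping genes, while the untreated libraries show that those ORFs are translated along their length.

Test sensitivity before committing, because lactobacilli vary and some carry resistance to this drug class. Run a broth MIC in your intended growth medium, with twofold dilutions from about 0.03 to 64 µg/mL and a solvent control, reading it at 24 to 48 hours. If the MIC is low, a usual starting treatment is about 100 times the MIC for five minutes in mid-exponential phase. Agree on rapid harvesting with us beforehand, and sequence one treated and untreated pair first to confirm sharp peaks at known starts.

If that works, spend the remaining four samples on two more pairs. I would use one to replicate the pilot and the other for a condition resembling your fermentation, since genes can only be found when expressed. Treat calls seen in just one pair as provisional.

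I would not choose on the 65% figure. It describes recovery of known genes in another sample, and says little about false calls, start accuracy or the small proteins your pipeline missed. Ribo-TISH was also designed for eukaryotes and often reports short fragments inside genes on standard bacterial data. If any overlap or a shared stop codon counted as detection, far fewer genes may have been recovered at a length useful for annotation. Ask us to recalculate the figure with the call and gene required to cover at least 70% of each other, alongside 1% and 90%. A steep drop at the stricter settings suggests fragments. As you have no bioinformatician, ask for the quote to include a bacterial caller such as DeepRibo, start-peak analysis, browser tracks, a ranked candidate list and an updated annotation file, even if that means dropping the third pair.

If the strain is resistant or the pilot fails, use standard Ribo-seq with a bacterial caller on two or three conditions in duplicate, accepting less certain starts. Small-protein mass spectrometry is best kept for confirming candidates, as it proves a protein exists but misses many that are scarce or hydrophobic.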